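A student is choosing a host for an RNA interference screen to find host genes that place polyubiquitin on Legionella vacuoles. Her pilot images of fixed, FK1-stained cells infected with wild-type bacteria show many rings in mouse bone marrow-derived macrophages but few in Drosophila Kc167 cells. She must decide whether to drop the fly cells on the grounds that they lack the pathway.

1. Why might simply comparing ring counts mislead her?

FK1 also stains cytosol, which can hide rings and make a working pathway appear absent.

2. What should she check before choosing?

She should compare wild type with dotA in each intact host. Mouse macrophages and U937 cells usually give roughly 55–80% positive wild-type vacuoles. Findings on U937 masking conflict, and Kc167 remains unresolved, so her own controls must decide.

3. What if bright cytosol obscures her positive control?

She should postpone the choice and stain vacuoles from both hosts' postnuclear supernatants. If the gap closes, masking is the likely explanation.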